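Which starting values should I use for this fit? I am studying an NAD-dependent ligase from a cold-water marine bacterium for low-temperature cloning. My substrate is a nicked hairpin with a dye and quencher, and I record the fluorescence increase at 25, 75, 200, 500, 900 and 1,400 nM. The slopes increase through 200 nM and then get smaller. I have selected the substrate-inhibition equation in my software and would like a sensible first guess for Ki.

Your rates start falling where the hairpin reaches several hundred nanomolar, and that hairpin is also your detector. Beacon fluorescence can be delayed at such concentrations while ligation carries on normally, so you may have no Ki to measure. The cause is unsettled and the threshold may vary between probes. Look for a slow start in your top three traces.

The deciding test is a denaturing urea gel. Repeat the whole range under identical conditions with an end-labelled substrate lacking the quencher, and stop early. Multiply each ligated fraction by its starting concentration and divide by time. Use the inhibition equation only if those rates decline too.

Otherwise, rerun the plate with about eight triplicate concentrations from 10 to 225 nM and saturating NAD, staying clear of any lag. Convert the signal using the difference between sealed and nicked calibration slopes, fit an ordinary hyperbola, and state what you omitted and why. Keeping delayed wells would depress both Vmax and Km. Expect wide error bars, and move to gel time courses if Km is near or beyond your usable limit.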